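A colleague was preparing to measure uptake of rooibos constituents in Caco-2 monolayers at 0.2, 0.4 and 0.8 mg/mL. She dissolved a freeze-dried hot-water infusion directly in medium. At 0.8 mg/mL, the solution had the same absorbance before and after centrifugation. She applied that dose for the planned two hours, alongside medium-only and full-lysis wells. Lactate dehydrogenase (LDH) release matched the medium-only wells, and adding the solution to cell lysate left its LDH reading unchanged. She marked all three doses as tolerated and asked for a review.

Most people would test the highest dose and let a clean result cover the lower ones, and here that is sound.

The shortcut becomes unreliable when an ethanolic extract is diluted into aqueous medium. Harmful hydrophobic constituents may precipitate at high doses, so the top dose can look harmless while a severalfold lower one damages membranes. Such a preparation needs a dilution series containing every working dose.

Her material was extracted in water, and centrifugation removed no measurable absorbance from the strongest solution. It is dissolved, so diluting it simply lowers the exposure. Her lysate control also shows that the infusion is not hiding released enzyme.

She should record percentage release as 100 × (treated − medium only) / (full lysis − medium only), confirm that it is below the conventional 10% limit, and proceed at all three doses. The conclusion applies to two hours of contact, so a longer incubation would need its own measurement. Reading LDH in medium from the uptake wells will provide the routine final confirmation.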